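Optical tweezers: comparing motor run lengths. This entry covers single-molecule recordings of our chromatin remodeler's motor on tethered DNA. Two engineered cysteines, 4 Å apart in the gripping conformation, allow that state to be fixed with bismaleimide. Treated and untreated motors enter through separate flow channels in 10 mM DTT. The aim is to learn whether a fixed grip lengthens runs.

Matching run lengths could wrongly suggest that grip is irrelevant.

1. Assume untreated motors are already locked, because neighboring cysteines can form a disulfide that may outlast 10 mM DTT.
2. Record both preparations and wild type across 0–150 mM fresh DTT. Bismaleimide survives, so shortening unique to untreated motors implicates a disulfide.
3. Adopt the lowest concentration where the untreated-to-treated ratio settles at its minimum. Measure this, since the rough guide of over 50 mM is poorly established.
4. Supply that concentration in every channel, because washout permits relocking.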